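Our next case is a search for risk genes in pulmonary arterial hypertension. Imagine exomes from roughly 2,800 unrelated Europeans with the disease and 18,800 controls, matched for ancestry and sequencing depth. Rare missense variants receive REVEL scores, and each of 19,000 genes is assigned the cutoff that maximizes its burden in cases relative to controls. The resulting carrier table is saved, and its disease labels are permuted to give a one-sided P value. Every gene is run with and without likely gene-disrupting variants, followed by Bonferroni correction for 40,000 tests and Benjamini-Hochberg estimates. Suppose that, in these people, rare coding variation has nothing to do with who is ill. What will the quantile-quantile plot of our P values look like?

I start with what this P value measures: how often shuffled labels give a burden as extreme as the observed one in the saved carrier table. That is valid if the table was built without reference to the labels. Here the real labels chose the REVEL cutoff. The observed data get the best of many tries, while each shuffle gets one try at a cutoff chosen for different labels.

If no gene matters, chance still produces a case excess at some cutoffs, and the search picks it out. Permuting the saved table essentially reproduces a one-sided Fisher test at the winning cutoff, with no penalty for the search. Matching ancestry and depth cannot repair that.

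How large is the error? The cutoffs define nested, correlated sets, so I would roughly expect several to ten effective tries in a gene with many variants. Small P values would then be too small by a similar factor. Could sparse counts hide this? Genes with very few carriers give discrete, conservative P values and offer little to optimise, but with 21,600 people, many genes will have dozens of carriers or more, so I doubt it.

Bonferroni covers the two analyses per gene, but not the cutoff search. At its threshold of 1.25 in a million, the nominal 0.05 false hits per study could rise to roughly a few tenths. Benjamini-Hochberg estimates will also be too optimistic.

I therefore expect the plot to rise above the diagonal across much of its range, perhaps by roughly half a log unit to one in the tail, resembling widespread genetic signal despite there being none. A Bonferroni hit is possible but not assured. I would keep the variant-level data and repeat the cutoff search inside every permutation, comparing the observed maximum with the permuted maxima. The plot should then follow the diagonal or fall slightly below it.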